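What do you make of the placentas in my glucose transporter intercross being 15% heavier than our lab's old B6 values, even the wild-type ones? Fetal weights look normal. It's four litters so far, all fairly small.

My best bet is small litters plus an imperfect historical comparison. Placentas tend to be heavier when there are fewer fetuses, and four litters give you only four independent observations. I wouldn't call it a phenotype yet.

Dissection is the next likeliest explanation. Fifteen percent is only about 10 to 15 mg, easily accounted for by decidua, membranes or less blotting. Differences in gestational age or strain background could also do it.

The quickest check is to plot mean placental weight against litter size over the old data at the same age. If yours fall on the same trend, you probably have your explanation. For the effect of fetal genotype, build up to eight to ten litters and compare genotypes within them, weighing blind and accounting for sex, since male placentas run heavier.

One real possibility remains: the dams are all hets, so altered maternal glucose handling could affect every placenta, which littermate comparisons would miss. Run wild-type × wild-type matings from the same colony alongside your next litters, matching age and parity and trimming and blotting identically. Compare the two wild-type groups, allowing for litter size, with the dam as the replicate. If the gap survives, report both baselines, compare het dams mated to wild-type males with the reciprocal cross, using sisters, and check maternal glucose tolerance. Meanwhile, fix half of each placenta and freeze the rest so you can follow up without extra breeding.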